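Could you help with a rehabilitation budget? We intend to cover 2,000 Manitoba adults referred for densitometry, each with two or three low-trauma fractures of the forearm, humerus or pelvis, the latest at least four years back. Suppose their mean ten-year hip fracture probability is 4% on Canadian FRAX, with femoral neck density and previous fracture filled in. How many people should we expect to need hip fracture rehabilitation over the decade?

Budget for roughly 135 people, by multiplying the hip probability by 1.7: 2,000 × 0.04 × 1.7 = 136. Taking the score at face value gives only 80. Among Manitobans referred for scans, hip fracture incidence is about 70% above Canadian FRAX predictions when there are at least two fractures, all more than two years old. This holds even with density and prior fracture entered, probably because the calculator never asks how many fractures occurred. The multiplier is approximate, so allow some contingency and build the budget around 6.8%.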